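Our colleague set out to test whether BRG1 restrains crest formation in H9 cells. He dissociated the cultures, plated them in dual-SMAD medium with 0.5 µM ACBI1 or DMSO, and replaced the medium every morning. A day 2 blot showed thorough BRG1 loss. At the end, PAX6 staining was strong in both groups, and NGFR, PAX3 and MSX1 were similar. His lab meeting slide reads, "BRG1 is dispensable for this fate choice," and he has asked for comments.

Putting a fast degrader straight into the induction medium is the natural first attempt, but it cannot support this slide. His cells had their full supply of BRG1 when the cue arrived. Remaining protein may have acted in the first hours, or chromatin may have changed too slowly afterward. Nobody has separated these explanations, and continued dosing cannot make up for a missed early window.

The essential repair is to deplete before inducing.

1. On day −1, add 0.5 µM ACBI1 or matched DMSO in pluripotency medium.
2. On day 0, check parallel wells for BRG1 loss and retained OCT4 and NANOG. Brief depletion should leave these factors largely intact, and this control addresses that worry directly.
3. Plate 200,000 single cells/cm² on Matrigel in induction medium with compound and 10 µM Y-27632. Feed with fresh compound daily through day 9. This arm against vehicle is the main test.
4. Find how late treatment can begin by starting additional wells on days 0, 1, 2 and 3, all continuing to the end.
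5. Find how soon it can stop by washing pretreated wells out on days 0, 1, 2 and 3. Verify that BRG1 returns, which should happen within a day.
6. On days 6 and 9, measure PAX3 and MSX1 by qPCR, and gate SOX2, PAX6 and NGFR together. Crest cells are NGFR-positive and lack the other two markers. They may make up only about a tenth of the culture, so strong overall PAX6 says little.

He should expect washout on day 2 or 3 to resemble continuous treatment. Pretreatment alone should give no crest, although dorsal transcripts may rise partly. These expectations rest on one line and protocol, so his own series should decide the window.

Finally, ACBI1 also degrades SMARCA2 and PBRM1. Before naming BRG1 as the cause, he should begin SMARCA4 knockdown 72 hours before induction and look for a similar, though not necessarily identical, shift.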